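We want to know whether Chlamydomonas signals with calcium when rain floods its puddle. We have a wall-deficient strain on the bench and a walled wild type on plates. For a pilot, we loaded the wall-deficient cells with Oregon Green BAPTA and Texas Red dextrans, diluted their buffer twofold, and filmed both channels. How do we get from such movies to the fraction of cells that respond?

A recorded spike requires a cell that responds, so the derivation starts there. Losing the wall might seem to permit more stretch, but contractile vacuoles control this alga's volume. Wall-deficient cells tend to stay silent on dilution, whereas half or more of walled cells spike. The cause is unknown and the evidence is limited, so repeat the pilot with your walled strain alongside.

Next, the stimulus must be strong enough. Twofold dilution falls short, so switch rapidly from buffer to deionized water containing 50 µM CaCl₂.

Finally, calcium must become a number. Green intensity is proportional to dye amount times a function of calcium, while red reflects dye amount alone. Thus R = green/red cancels their shared variation. Smooth R lightly and divide by an asymmetric least squares baseline, R₀, to remove drift. A typical spike reaches only about 1.06, so a 10% cutoff misses most. Require R/R₀ > 1.03 for two consecutive frames at 3-5 frames per second.

Divide cells with events by cells imaged, separately for each strain, and score unstimulated traces to estimate false positives.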